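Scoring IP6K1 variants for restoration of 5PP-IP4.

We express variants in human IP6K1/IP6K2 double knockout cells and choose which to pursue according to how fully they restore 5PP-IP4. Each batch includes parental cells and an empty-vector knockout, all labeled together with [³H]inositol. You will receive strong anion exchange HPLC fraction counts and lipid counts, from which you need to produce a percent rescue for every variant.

Most people begin by dividing each variant's peak by the parental peak. This credits inactive variants with some rescue, because a co-eluting remnant can persist without IP6Ks.

1. Establish that empty-vector cells lack detectable IP6K3, IP7 and IP8, since they will define zero rescue.
2. Use standards to integrate 5PP-IP4 separately from the preceding I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak. That neighbor increases in the knockout, so including it can hide real rescue.
3. Correct for labeled material by dividing peak counts by lipid counts. Express the results relative to the batch's parental value, giving V for the variant and R for empty vector.
4. Calculate percent rescue as 100 × (V − R)/(1 − R) in at least three batches. The resting parental peak can be mostly IP6K-dependent, which leaves a useful range.
5. Inspect R before ranking, because the strong fall is documented for just one line and separation method. An R near 1 makes scores unreliable.
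6. List the remnant as unidentified, and state that the scores assume it is equal across lines.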